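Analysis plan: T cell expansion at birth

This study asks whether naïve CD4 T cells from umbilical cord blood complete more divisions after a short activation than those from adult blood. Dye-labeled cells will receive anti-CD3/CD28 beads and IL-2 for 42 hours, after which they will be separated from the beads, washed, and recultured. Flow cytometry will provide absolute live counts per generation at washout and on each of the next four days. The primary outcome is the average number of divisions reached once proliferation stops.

A division plateau can be measured only if enough cells live to reach it. IL-2 must be blocked because its production varies among donors, but blockade alone starves naïve cells and undermines the last harvests.

The primary cultures will therefore receive 31.6 U/mL IL-2 together with anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab against CD25 (1 µg/mL). Although this dose exceeds neutralizing capacity, it is expected to sustain survival without prolonging division.

Live counts N_i in generation i will be converted to cohorts, C_i = N_i/2^i. Each donor's outcome will be the highest daily value of Σ(i × C_i)/ΣC_i.

These doses come from one laboratory and may not suit cord blood, so both cell sources will be piloted against antibodies-only wells. Acceptance requires a higher late ΣC_i, a similar fall in Myc, and matching mean divisions wherever both conditions have adequate counts. Extra division will prompt a lower dose. Medium-only wells will accompany any survival comparison, because the primary condition can conceal differences in IL-2 production.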